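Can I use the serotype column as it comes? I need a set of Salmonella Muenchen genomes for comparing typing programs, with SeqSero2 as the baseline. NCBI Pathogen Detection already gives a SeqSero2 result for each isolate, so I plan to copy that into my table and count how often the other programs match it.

Stored and locally generated SeqSero2 calls do not always match. For reasons still unclear, about a twentieth of NCBI's Muenchen genomes get another name, typically Valdosta, when you type their assemblies yourself. That is enough to produce most of a second program's apparent mistakes, as it does for bettercallsal. Run SeqSero2 on reads and assemblies, and keep the labels that both support. Before renaming the others, screen for mixed samples and compare antigen gene and genome trees that include both serovars' references. Use your own run as the baseline.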